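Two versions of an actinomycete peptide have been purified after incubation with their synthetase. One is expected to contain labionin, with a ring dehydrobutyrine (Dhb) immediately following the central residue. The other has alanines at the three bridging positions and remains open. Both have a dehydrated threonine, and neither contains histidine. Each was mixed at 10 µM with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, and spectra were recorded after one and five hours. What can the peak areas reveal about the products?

Convert the areas into a separate rate constant for each peptide, and establish the cross-link independently by hydrolysis, derivatization and LC-MS.

Each thiol addition moves one molecule from the parent peak, U, into a peak 78.01 Da higher, A. If both ionize similarly, the reacted fraction is f = A/(A + U). A thousandfold excess keeps the thiol concentration nearly constant, so one reactive site obeys df/dt = k(1 − f). Integration gives k = −ln(1 − f)/t, which should agree at both times.

Equating adduct with residual dehydroalanine amounts to setting k to zero for Dhb. That is reasonable for the open chain, where Dhb is a poor acceptor. The crowded quaternary carbon of labionin might seem to lower k further, yet ring formation can raise it more than tenfold, probably by bending Dhb toward the tetrahedral product geometry.

Taking a rough k of 0.4 per hour, f = 1 − exp(−kt) predicts one third labeled after an hour and most after five, even with perfect cyclization. That rate rests on a single scaffold, so rely on your own paired values.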